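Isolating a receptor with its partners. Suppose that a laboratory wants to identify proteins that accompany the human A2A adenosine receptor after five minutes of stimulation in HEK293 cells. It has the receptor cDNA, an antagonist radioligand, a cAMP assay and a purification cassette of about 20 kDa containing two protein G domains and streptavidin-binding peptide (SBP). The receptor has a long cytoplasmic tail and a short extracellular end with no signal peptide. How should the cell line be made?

Most people would attach the cassette to the roomy-looking tail and confirm that antagonist still binds. Binding will look normal, yet the cells will need about twenty times more agonist for a half-maximal cAMP response. The tail lies on the side where G proteins and regulators dock, and impaired Gs coupling is the likely, though unproven, explanation.

The short N-terminus is the better site. After the promoter, Kozak sequence and start codon, place both protein G domains, a TEV site, SBP and the complete receptor with its own stop codon. This fusion signals like wild type and retains SBP after cleavage.

Isolate about three clones, determine Kd and Bmax, and choose untagged controls of similar expression, since excess receptor conceals inefficient coupling. Obtain complete CGS21680 curves. Require comparable maxima and a tagged-to-untagged EC50 ratio near one, allowing for clonal variation.

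Only then purify from detergent-solubilised membranes by IgG capture, TEV release, streptavidin capture and biotin elution, with untransfected cells as background. Interpret chaperones cautiously, as some receptor comes from the endoplasmic reticulum.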